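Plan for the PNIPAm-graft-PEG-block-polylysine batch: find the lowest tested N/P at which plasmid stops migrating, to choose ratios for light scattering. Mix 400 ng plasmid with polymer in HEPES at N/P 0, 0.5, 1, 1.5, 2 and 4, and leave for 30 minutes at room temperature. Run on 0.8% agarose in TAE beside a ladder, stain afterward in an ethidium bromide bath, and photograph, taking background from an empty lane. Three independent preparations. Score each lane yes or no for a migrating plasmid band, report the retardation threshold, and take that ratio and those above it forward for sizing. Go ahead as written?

The PNIPAm is the part of this polymer that could make handling matter, since it collapses at around 32 °C. You're mixing at room temperature, below that transition, and attached PEG generally leaves it similar or pushes it higher. An ordinary agarose run may warm a little, but binding comes from polylysine pairing with phosphate, and the lysines stay protonated in both HEPES and TAE. Thirty minutes is ample for that association.

Staining is the next thing I'd think about. Tightly condensed DNA can exclude ethidium, so the wells at higher N/P may look faint or even empty. That would undermine an attempt to quantify bound DNA from well brightness. You are only asking whether a band migrates, though, and free plasmid will stain normally. With 400 ng loaded, even a modest free fraction should be visible, and the N/P 0 lane shows where to look for each plasmid form. Staining afterward also keeps the dye from competing with the polymer while complexes form and run. An empty lane is adequate background for a yes or no call.

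The ratios sit sensibly around charge neutrality, with 4 providing room in case the bulky neutral chains make some lysines less accessible. The jump from 2 to 4 limits how precisely you could locate a threshold there, but you want the lowest tested ratio that works, so finer spacing would add little. Three independent preparations will show whether that call is reproducible.

Finally, stopping migration doesn't prove that the particles are small or uniform. Complexes near neutrality can aggregate and would stay in the well too. That is what the light scattering will tell you, and carrying the higher ratios forward along with the threshold gives it the right samples to compare.

Yes, go ahead as written.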